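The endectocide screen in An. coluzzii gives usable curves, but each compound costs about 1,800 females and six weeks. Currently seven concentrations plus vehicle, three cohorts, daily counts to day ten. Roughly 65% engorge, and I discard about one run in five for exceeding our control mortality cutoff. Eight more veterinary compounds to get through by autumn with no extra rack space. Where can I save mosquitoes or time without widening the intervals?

Your best saving is fewer, better placed concentrations. Run a small range-finder, then four concentrations spanning roughly 15 to 85% mortality, keeping all three cohorts. Test two or three compounds together against a shared, doubled vehicle group. That should save roughly a quarter, but check interval widths by subsampling your existing data, especially if you need LC90s.

Next, raising engorgement from 65 to 85% cuts females needed by almost another quarter. Try overnight water-only starvation, thinner membranes and selecting females attracted to a warm bottle, checking that control survival holds. The larger control group also reduces chance failures of your cutoff. If adults get only sugar, 5% multivitamin syrup with 5% sucrose for their first 48 hours, then 10% sucrose, may improve control survival. Longer supplementation can inflate ivermectin LC50s, so check on a split cohort that your curve holds.

For time, overlap cohorts weekly and refit old runs at day seven. If estimates and intervals hold, stop there, keeping day ten for slow killers and unfamiliar classes.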